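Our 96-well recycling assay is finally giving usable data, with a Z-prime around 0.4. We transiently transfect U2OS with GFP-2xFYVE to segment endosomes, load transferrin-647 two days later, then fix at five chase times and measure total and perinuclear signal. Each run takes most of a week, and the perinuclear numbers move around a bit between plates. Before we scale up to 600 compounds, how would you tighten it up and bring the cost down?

I'd drop the GFP-2xFYVE transfection. It costs days and reagent, and by sequestering PI3P it can disperse the perinuclear recycling compartment, even in dim cells, while transferrin release stays normal. If that happens in your U2OS, it could explain the drift and hide hits. Use Hoechst and a whole-cell stain to define a perinuclear ring, and detect spots directly in the transferrin channel. Add EEA1 staining only if you need endosome identity.

Run one plate comparing both versions, staining Rab11 to check the cluster. Include GFP-only wells and, as a dispersal control, untransfected wells given 3 µM VPS34-IN1 for an hour. Then screen at time zero and the chase time that best separates your controls without the probe. Time zero exposes uptake inhibitors. Save the full course for hits.

Keep seeding density and chase timing consistent, and normalise the perinuclear fraction to each plate's DMSO and positive controls, with about eight wells of each. Once Z-prime holds above 0.5 across three runs, consider 384-well plates to cut transferrin use further.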